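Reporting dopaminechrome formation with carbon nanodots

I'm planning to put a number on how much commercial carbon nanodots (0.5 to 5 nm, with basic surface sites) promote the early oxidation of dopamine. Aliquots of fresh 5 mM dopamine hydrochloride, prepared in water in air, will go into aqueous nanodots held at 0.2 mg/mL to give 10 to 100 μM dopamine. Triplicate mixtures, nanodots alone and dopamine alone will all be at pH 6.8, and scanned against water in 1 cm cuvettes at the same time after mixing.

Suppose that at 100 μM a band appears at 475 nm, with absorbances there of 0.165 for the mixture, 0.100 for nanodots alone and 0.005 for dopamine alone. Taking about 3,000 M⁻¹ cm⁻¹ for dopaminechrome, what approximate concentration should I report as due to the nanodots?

The absorbance beyond that of the separate components is 0.165 − 0.100 − 0.005 = 0.060. Dividing by 3,000 M⁻¹ cm⁻¹ and the 1 cm path gives 20 μM, or one fifth of the dopamine supplied.

The first question is whether the mixture can make that much. Air-saturated water holds roughly 250 μM oxygen, while this four-electron oxidation needs about 20 to 40 μM, depending on whether water or peroxide is formed. Oxygen is therefore ample, and about 80 μM dopamine remains. The reaction releases acid on the order of tens of micromolar, which could slow it in unbuffered water, but the basic surface sites should absorb some, and slowing would not invalidate a measurement of product already formed.

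Timing could also matter, since dopaminechrome is an intermediate. Near neutral pH, the quinone cyclises over roughly seconds to a minute, whereas subsequent rearrangement and polymerisation generally take tens of minutes or longer. An early scan should therefore capture mostly dopaminechrome. Substantial melanin formation would give broad, featureless absorption, so a distinct 475 nm band supports the assignment.

Finally, the nanodot background might change on mixing. Adding the stock dilutes it by at most 2%, or 0.002 absorbance units, equivalent to less than 1 μM. Explaining the whole excess through aggregation or altered dot absorption would require a 60% rise in that background, and scattering would produce a sloping baseline rather than a new band.

The appropriate figure is about 20 μM dopaminechrome attributable to the nanodots, above roughly 2 μM formed without them. It should be reported as the approximate concentration present at the stated time after mixing, for 100 μM dopamine and 0.2 mg/mL nanodots at pH 6.8, using the assumed absorption coefficient.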